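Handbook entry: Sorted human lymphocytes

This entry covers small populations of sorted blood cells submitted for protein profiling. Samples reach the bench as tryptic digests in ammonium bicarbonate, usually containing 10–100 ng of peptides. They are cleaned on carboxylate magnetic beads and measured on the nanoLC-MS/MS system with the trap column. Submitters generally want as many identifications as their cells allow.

The customary clean-up uses beads alone, which sacrifices scarce peptides. Adding SDS is an unreliable remedy: 5% is acceptable at 250 ng, but just 1% forfeits around three quarters of identifications at 10 ng.

1. **Add polyethylene glycol first.** Give 14.25 µL digest 0.75 µL of 2% aqueous PEG (sizes 200, 400, 600, 3000, 4000 and 8000, equally represented). The resulting 0.1% can turn a net loss into a gain.
2. **Bind the peptides.** Mix with 6 µL beads (50 µg/µL) and 399 µL acetonitrile, which drives binding. Rest five minutes, magnetize two and remove the liquid.
3. **Rinse twice in 500 µL acetonitrile.** This removes contaminants while peptides stay bound.
4. **Recover twice in 54 µL of 2% acetonitrile.** Spin the pool (20,000 × g, ten minutes) to pellet stray beads.
5. **Concentrate and acidify.** Include 0.001% PEG 20,000 to limit losses in the vial.
6. **Validate before using submitted samples.** Existing support is thin and plant-based, so assess 0, 0.01 and 0.1% PEG alongside unprocessed clean digest in triplicate. Prefer the lower dose if it performs equally well.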